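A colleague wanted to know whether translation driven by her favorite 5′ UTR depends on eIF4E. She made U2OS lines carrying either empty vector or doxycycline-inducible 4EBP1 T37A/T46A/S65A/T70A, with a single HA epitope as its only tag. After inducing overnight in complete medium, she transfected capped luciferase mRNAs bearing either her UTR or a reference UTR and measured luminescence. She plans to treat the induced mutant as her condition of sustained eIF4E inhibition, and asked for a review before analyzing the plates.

Her choice of mutant is sound, and she can go ahead.

This four-alanine mutant, 4A, causes trouble when it serves as the always-on control in a reporter where 4EBP1 and eIF4E carry multimerizing tags and form puncta. There it can still gain puncta when mTORC1 is inhibited, probably through additional regulated sites, so it understates the maximum and misleads a counter-screen. Results differ between labs, and anyone using such a reporter should check it with and without Torin1.

Her protein carries only an HA epitope. Nothing is engineered to cluster, and her conclusion requires only that the mutant sequester enough eIF4E to reduce translation. That is the established use of 4A, so the ordinary workflow applies.

1. Confirm induction by blotting for HA, and look for leaky expression in uninduced cells.
2. Confirm that the mutant works with an m7GTP bead pull-down. Induction should increase the 4EBP1 and decrease the eIF4G recovered with eIF4E.
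3. Subtract the luminescence of mock-transfected wells, then normalize to reporter mRNA measured by RT-qPCR in parallel wells. Check that viability is similar across conditions.
4. For each UTR in each line, divide the induced value by the uninduced value.
5. Divide the ratio in the 4A line by the corresponding ratio in the empty-vector line. This corrects for effects of doxycycline itself and gives the fraction of translation remaining.
6. Compare that fraction between the two UTRs on a log scale, using at least three independent experiments and treating each experiment as one replicate.

Both capped messages may be repressed, so the comparison with the reference matters most. If her UTR consistently retains less activity, she can report that it is more sensitive to eIF4E availability. She needs no further mutations in 4EBP1 to draw that conclusion.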